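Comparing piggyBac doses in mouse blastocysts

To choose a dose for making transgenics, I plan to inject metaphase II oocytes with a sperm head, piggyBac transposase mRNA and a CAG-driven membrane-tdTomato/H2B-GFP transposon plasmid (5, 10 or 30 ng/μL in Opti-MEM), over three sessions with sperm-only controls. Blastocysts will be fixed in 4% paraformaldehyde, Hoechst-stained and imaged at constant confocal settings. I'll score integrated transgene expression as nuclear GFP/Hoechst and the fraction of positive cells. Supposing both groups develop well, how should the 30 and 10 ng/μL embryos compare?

Nuclear GFP reports H2B-GFP made from any transcribed template, and CAG works on free plasmid as well as in a chromosome. The question is whether enough unintegrated plasmid, or its product, lasts four days to rival the inserted copies.

Assuming roughly a picolitre injected and a plasmid of about 8 kb, 30 ng/μL delivers some 3,000 copies and 10 ng/μL about 1,000. Spread over 60 cells, that is around 50 and 17 per cell before degradation. Even 90% loss leaves numbers comparable to a few insertions. H2B-GFP is also stable in chromatin, so protein made during cleavage marks descendants that have lost the plasmid. With no integration at all, both groups could therefore contain many green nuclei, probably with patchy intensity and more signal at the higher dose. Sperm-only controls cannot reveal this, and tdTomato comes from the same templates.

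Attenuation with imaging depth also affects GFP/Hoechst, but it should be similar in equally developed embryos and is unlikely to create a dose difference.

The 30 ng/μL embryos will most likely look at least as bright, with a similar or higher positive fraction, but that will not show that they carry more insertions or will yield more transgenics. Each dose needs a matched group with no transposase, or an inactive one, to show how much fluorescence arises without transposition. The dose is best chosen after embryo transfer, by scoring expression and transposon-genome junctions in mid-gestation fetuses or pups, when free plasmid and inherited protein have been diluted away. On that measure, 10 ng/μL could equal or beat 30.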